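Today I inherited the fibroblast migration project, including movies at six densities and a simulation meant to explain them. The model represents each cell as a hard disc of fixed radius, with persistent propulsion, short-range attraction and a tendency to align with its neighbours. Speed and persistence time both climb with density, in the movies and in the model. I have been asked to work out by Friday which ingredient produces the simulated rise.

Could the simulation be faking the rise? That can happen in Cellular Potts models, where a cell is a set of pixels that propulsion can scatter through its neighbours. There I would count fragments and rerun with connectivity enforced. These cells are hard discs, though, so they can neither split nor interpenetrate, and such a check would have nothing to find.

I'll go straight to the usual ablations. I will turn off alignment and attraction separately, repeat the six densities, and compare speed and persistence with the full model and the movies.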